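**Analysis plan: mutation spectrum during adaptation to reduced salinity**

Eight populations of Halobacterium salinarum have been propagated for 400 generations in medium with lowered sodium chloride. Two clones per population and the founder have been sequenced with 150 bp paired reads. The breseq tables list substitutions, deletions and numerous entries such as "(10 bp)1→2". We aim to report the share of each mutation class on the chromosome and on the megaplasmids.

Before tallying indels, we will flag all short one-to-two-copy calls. Halobacterium has active insertion sequences (IS), and breseq can represent an entire insertion by its target-site duplication alone. A literal tally would therefore misfile kilobase insertions as small indels.

Calls of about 8–11 bp, including in-frame ones, will be provisionally classed as IS insertions. Changes within homopolymers or existing repeats will be treated as likely slippage.

Because this rule has no established error rate, we will inspect clipped reads and mates at every flagged site. Flanks leading into opposite element ends will support insertion. Reads containing both adjacent copies and both unique flanks will return the call to the indel class.

Repeatedly mutated genes and examples of each duplication length will be amplified beside the founder, using unique flanking primers and extension sufficient for several kilobases. Enlarged products, typically longer by 0.5–2 kb, will be Sanger-sequenced from both ends to identify the element.

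Each duplication and its associated junctions will count once. Confirmed and inferred insertions will be reported separately for each replicon.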